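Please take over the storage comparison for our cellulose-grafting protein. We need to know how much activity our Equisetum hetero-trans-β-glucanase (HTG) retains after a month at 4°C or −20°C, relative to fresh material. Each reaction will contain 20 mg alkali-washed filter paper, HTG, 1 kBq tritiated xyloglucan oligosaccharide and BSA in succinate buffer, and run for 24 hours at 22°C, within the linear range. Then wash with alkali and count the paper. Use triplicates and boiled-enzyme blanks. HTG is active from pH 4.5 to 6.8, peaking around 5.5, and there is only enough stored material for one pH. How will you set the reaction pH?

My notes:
I get one pH, and the result will be a ratio of stored to fresh activity. The natural choice is the optimum, around 5.5, so I need to see whether anything about this mixture or the storage question argues for moving away from it.

Could storage shift the pH profile, making the optimum unrepresentative? Loss during a month in the fridge or freezer will most likely come from unfolding, aggregation or proteolysis, leaving fewer working molecules with the same catalytic groups. Even if the profile moved slightly, activity at the usual working pH is what we want to know. Near the peak, small differences in pH between tubes also have the least effect, whereas on either flank they could pass for storage losses.

Will the buffer hold? Succinate has its second pKa near 5.6, so it is well suited. Alkali-washed paper could raise the pH if it were poorly rinsed, but nothing suggests that, and all samples get the same substrate. The reaction itself just exchanges glycosidic bonds and produces no acid over the 24 hours.

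BSA deserves a moment, since its charge changes across this range and its isoelectric point is near 5. It is there to limit loss of enzyme onto cellulose and tube walls, and that protection might vary with pH. Still, albumin stays soluble under these mild conditions, and fresh and stored enzyme receive the same amount. I see no reason for it to distort their ratio.

Could maximum activity exhaust the labelled acceptor and hide a decline? The assay is stated to be within its linear range, so no. With only 1 kBq per tube, higher incorporation helps me resolve weakened samples, while the alkali wash and boiled blanks deal with unincorporated label.

I'll run everything in succinate at pH 5.5, using the same buffer for fresh, 4°C and −20°C material and their blanks. I'm confident in that choice, and it needs no pH pilot.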